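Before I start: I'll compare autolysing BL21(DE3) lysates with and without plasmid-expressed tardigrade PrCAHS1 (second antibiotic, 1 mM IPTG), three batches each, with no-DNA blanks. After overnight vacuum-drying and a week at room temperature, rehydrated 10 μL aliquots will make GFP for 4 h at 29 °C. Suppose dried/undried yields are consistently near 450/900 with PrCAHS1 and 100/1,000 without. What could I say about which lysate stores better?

Your numbers give about 50% retention with PrCAHS1 and 10% without. The extra plasmid, antibiotic and induction could lower starting activity and flatter that percentage, but the observed cost is only 10%. That changes the ratio by about 1.1-fold, against a fivefold difference. Even divided by the control's 1,000, your test lysate retains 45%, and it makes 4.5 times as much GFP after storage.

A four-hour yield can also plateau as energy substrates run out, so the two undried lysates might differ more in rate than their endpoints suggest. Spare capacity could then cushion some damage. However, both dried samples sit well below the undried yields, so a ceiling is not hiding their difference in usable output. You would need early time points only to claim that half the catalytic activity survived.

Finally, IPTG also induces T7 polymerase in this strain, and the different growth conditions could change lysate composition. That bears on why the preparation survives better, but leaves the comparison of the two preparations intact.

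You could say that the PrCAHS1 lysate stores better through overnight vacuum-drying plus a week at room temperature, retaining about half its GFP yield against a tenth, with little cost to fresh performance. This combines drying and storage losses. To credit the protein itself, add an empty-vector lysate grown with the same antibiotic and IPTG.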